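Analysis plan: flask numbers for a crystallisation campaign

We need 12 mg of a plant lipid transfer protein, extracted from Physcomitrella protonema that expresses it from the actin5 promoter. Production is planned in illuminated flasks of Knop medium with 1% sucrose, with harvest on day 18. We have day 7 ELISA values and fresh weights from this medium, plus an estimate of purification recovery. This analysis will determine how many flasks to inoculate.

We will base the flask count on a new, sugar-free pilot. Multiplying day 7 content by projected biomass could badly overestimate supply, because moss in 1% sucrose can produce normally for a week and hold almost no product by day 18. Glucose is no remedy, since it can remove most of the product without adding growth.

1. Inoculate about 100 mg dry weight per litre into sugar-free Knop medium with microelements and 1 g/L MES, pH 5.5, in the light.
2. Run at least three flasks untreated and three with 10 µM 1-naphthaleneacetic acid. This auxin induces caulonema, as sugar does, but can raise product severalfold.
3. Measure fresh weight, nitrate and tissue product on days 7, 11, 14 and 18.
4. Multiply product per gram by harvested fresh weight, and select the condition and day giving the most per flask.
5. Calculate flasks needed as 12 mg divided by (mg per flask × fractional recovery), rounding up.

The evidence against sugar rests on one line and protein. We can check ours by following three sucrose flasks alongside the others through day 18.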